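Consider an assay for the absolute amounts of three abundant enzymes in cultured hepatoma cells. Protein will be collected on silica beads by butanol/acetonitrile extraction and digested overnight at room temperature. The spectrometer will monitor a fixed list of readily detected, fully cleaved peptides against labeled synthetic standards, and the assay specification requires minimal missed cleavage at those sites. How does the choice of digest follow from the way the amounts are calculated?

A hasty switch to rapid digestion could understate these amounts. Each amount equals the native-to-standard signal ratio multiplied by the amount of standard added. Only fully cleaved native peptide contributes, so material left in longer forms goes uncounted.

In discovery work on these beads, the rapid 60 °C trypsin protocol is preferable, identifying about 25–30% more proteins than room-temperature overnight digestion. However, it leaves more missed cleavages. Extra identifications never enter this calculation, whereas incomplete cleavage does, and the specification requires it to be minimal. Keep the overnight digest.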